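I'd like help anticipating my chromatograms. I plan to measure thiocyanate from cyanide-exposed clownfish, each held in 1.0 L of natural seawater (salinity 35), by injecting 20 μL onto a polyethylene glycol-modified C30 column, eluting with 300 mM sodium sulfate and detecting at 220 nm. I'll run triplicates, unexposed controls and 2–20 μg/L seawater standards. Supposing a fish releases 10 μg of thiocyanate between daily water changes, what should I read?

Your thiocyanate will be only about 0.17 µM in a very salty matrix, so it is reasonable to ask whether metals, especially iron(III), could tie it up. Dissolved iron in natural seawater is roughly nanomolar, and at pH 8 it is almost entirely hydrolysed or organically bound. Its thiocyanate complex is also weak, needing roughly millimolar free iron(III) to capture a substantial fraction. Magnesium and calcium are abundant, but their ion pairs are feeble and dissociate rapidly on the column. Your seawater standards share these ions anyway, so metal binding will not alter the reading.

You should read **about 10 µg/L** above the unexposed controls in water sampled just before the daily change, assuming the previous change was complete. Each 20 µL injection will contain 0.2 ng. Expect a small peak after the large early seawater signal, matching a 10 µg/L standard in retention time and area, and about half the area of your top standard. Triplicates should cluster around that value, with controls near the seawater blank.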